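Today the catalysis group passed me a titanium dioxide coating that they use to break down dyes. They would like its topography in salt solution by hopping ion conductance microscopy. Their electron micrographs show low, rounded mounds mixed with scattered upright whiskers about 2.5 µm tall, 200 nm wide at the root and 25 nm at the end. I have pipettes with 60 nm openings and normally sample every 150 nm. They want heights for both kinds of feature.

A surface enters an ion conductance map only if it obstructs enough current to reach the setpoint, and that depends on which way it faces. The mounds face an upright pipette, so they should image well. The whisker walls stand at arctan(175/5000), just 2° from vertical, and their ends are much smaller than my opening or step. I could get a convincing map of mounds with every whisker missing, and deconvolution would not restore them.

I will therefore mount the pipette at 30° above the coating and hop along that same line. A lone whisker then needs hops longer than 2.5/sin 30°, which is 5 µm, and conceals 2.5/tan 30°, about 4.3 µm. A second sample orientation should uncover mounds in those shadows.

After correcting the slope, I will take height as 0.5w + 0.866u, with w directed back along the pipette and u perpendicular and upward. Tilting may raise noise, so I will measure that on a calibration grid. I have no direct evidence for this material, so I will compare against their micrographs and request new ones afterward to check for snapped whiskers.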